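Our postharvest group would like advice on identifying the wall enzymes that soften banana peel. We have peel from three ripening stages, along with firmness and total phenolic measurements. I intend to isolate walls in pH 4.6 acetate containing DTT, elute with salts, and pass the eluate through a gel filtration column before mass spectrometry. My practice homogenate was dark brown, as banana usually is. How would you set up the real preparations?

Tackle that color before homogenizing, because oxidized phenolics can attach to your enzymes. Supplement the buffer with fresh 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and roughly 1% polyvinylpolypyrrolidone, then readjust to pH 4.6. TCEP keeps reducing under acidic conditions.

This recipe comes from Marchantia, where DTT by itself permits heavy browning, gel filtration fails to clear it, and phenolic totals give no warning. It is unproven for banana, so first prepare your ripest peel with and without TCEP, and proceed if it gives paler extracts with distinct, consistent gel bands.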